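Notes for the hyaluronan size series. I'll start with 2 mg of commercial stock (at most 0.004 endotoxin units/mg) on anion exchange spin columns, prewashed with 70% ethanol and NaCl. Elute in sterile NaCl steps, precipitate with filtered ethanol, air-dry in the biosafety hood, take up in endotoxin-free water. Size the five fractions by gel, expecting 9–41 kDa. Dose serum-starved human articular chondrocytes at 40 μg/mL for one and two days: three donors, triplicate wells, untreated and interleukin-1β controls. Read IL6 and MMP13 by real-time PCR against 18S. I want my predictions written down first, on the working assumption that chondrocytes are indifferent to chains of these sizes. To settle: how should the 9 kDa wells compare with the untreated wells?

Prediction: the 9 kDa wells should look like the untreated wells. IL6 and MMP13, normalized to 18S, should sit near onefold on both days, with ordinary well and donor scatter and no consistent direction. Interleukin-1β should raise both transcripts strongly.

This follows from the working assumption, provided that the fractions deliver nothing else the cells can sense. The candidate is endotoxin, which binds anion exchangers, can precipitate with the hyaluronan and induces both genes. Could there be enough?

At 40 μg/mL, the stock contributes at most 0.00016 endotoxin units/mL. Taking one unit as roughly 100 pg, that is about 0.02 pg/mL. Fractionation could concentrate it, but the whole 2 mg holds no more than 0.008 units. Even if all of that landed in a 9 kDa fraction of only 100 μg, those wells would receive roughly 0.3 pg/mL. Chondrocytes are normally stimulated with nanograms to micrograms per mL, and serum starvation reduces the soluble CD14 and LPS-binding protein that help cells detect traces.

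Handling would therefore have to supply essentially the entire dose. To reach even 0.1 ng/mL in the wells, a fraction would need about 25 units/mg, some 6,000 times the stock's limit. That would take a substantially contaminated reagent or bacterial growth, which is unlikely with prewashed columns, sterile salt solutions, drying in the hood and endotoxin-free water. Endotoxin does not change the prediction.

I will calculate fold changes against each donor's untreated wells from the same day, averaging the triplicates and treating the three donors as the biological replicates. I expect baseline expression with the 9 kDa fraction and the other four, with the interleukin-1β wells confirming that the cells could respond.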